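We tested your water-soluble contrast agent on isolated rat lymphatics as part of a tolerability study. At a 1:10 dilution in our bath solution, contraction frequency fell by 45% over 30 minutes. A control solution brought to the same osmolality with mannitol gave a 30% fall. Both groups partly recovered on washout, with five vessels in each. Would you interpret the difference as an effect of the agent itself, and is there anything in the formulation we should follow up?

I wouldn't attribute the difference to the agent yet. The mannitol result suggests that osmolality accounts for much of the slowing, and with five vessels per group, the remaining 15 percentage points could be ordinary variation. Calculate the confidence interval for that difference, using each vessel's change from baseline and accounting for vessels from the same rat. Partial recovery in both groups fits a shared osmotic effect or rundown, which a bath-only time control would help separate.

Mannitol is a sensible control, but may not stay inert for 30 minutes. In rat diaphragm lymphatics, frequency can become unreliable after about 20 minutes in it, and other vessels need their own check. Compare your groups at 10 to 15 minutes too, and see whether the mannitol response levels off or keeps drifting. Avoid substituting sorbitol, which can slow diaphragm vessels even at constant osmolality.

If the gap holds up, I'd first check how the solutions were made. Adding one part in ten dilutes the bath's sodium, potassium, calcium and buffer by 10%, whereas adding solid mannitol doesn't. The control needs the same dilution, with osmolality, pH and temperature measured in the chamber.

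In the formulation, I'd look first at calcium binding, because lymphatic pumping is sensitive to free calcium. Many contrast products contain a chelating stabiliser. Calcium disodium EDTA should have little effect, but disodium EDTA or citrate can lower free calcium, as can some ionic agents themselves. Measure ionised calcium in both solutions and top it up to match. Next would be the formulation's own buffer and any sodium it adds. I can't confirm the excipients without the product name and lot, so send us those and request the quantitative composition and a matching vehicle.

For the next run, I'd compare agent with matched mannitol in the same vessel, in random order, with exposures of about 15 minutes and 30 to 45 minutes of washout. Use separate vessels if baseline doesn't return. Start with about eight to ten rats, refining that from your observed variance, and add vehicle and dilutions of 1:30 and 1:100, each osmotically matched. Record amplitude and tone too, since stronger contractions can offset a lower rate.

A concentration-dependent effect beyond both controls would implicate the agent itself. If the gap disappears once the ions are matched, you can reasonably report an osmotic and ionic effect.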